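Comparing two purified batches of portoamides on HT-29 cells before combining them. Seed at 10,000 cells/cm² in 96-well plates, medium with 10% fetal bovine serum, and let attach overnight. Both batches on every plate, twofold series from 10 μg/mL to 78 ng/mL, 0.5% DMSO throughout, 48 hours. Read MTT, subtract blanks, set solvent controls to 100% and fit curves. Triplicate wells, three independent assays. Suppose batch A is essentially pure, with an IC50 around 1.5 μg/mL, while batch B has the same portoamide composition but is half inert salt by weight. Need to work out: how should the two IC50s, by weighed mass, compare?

Let's follow an HT-29 cell through the plate. It attaches overnight at low density, starts dividing, and then receives medium containing portoamides and 0.5% DMSO. It sits in that solvent for 48 hours, so we should ask whether slower growth could change its apparent sensitivity. HT-29 cells generally tolerate this level with little effect. More importantly, the cell meets the same DMSO with either batch and in the controls. To distort our comparison, the solvent would have to act differently on two samples of the same peptides, and we have no reason to expect that.

What else does a cell given batch B encounter? At the top dose it gets 5 μg/mL of inert salt, in medium already holding roughly 8,000 μg/mL or more of salts. That is an osmotic change of under 0.1%, far too little to matter. Serum binding and any effect of the peptides on mitochondrial MTT reduction will be the same at equal portoamide concentrations. So a cell in 3 μg/mL of B lives through essentially the same two days as one in 1.5 μg/mL of A.

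Can we still see both curves? Our series runs 10, 5, 2.5, 1.25 μg/mL and downward. A's midpoint lies between 1.25 and 2.5, and B's should lie between 2.5 and 5. B's top dose is only about three times its expected IC50, so its lower plateau may be less well defined, but that is a modest loss of precision, which we can limit by sharing the plateau between fits.

We should therefore expect batch B's IC50 to be about 3 μg/mL by weighed mass, twice that of A, with a parallel curve shifted by one dilution step. Once we correct for B being 50% portoamides, the curves should overlap at about 1.5 μg/mL. When combining the batches, we count each milligram of B as half a milligram of active material.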